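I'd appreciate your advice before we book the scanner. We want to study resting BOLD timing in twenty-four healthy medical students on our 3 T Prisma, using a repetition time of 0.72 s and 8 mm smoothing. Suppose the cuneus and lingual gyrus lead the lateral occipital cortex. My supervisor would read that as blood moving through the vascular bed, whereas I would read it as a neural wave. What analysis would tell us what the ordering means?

Most people would remove the global signal and call whatever survives neural. That won't settle it, because lags within networks modestly follow global-signal lags. You are also both missing a third explanation: vessels respond on different schedules in different regions. In healthy adults, activating visual cortex all at once produces lags patterned like the resting ones.

The evidence is mixed across labs, so build this check into your sessions.

For rest, detrend, filter to 0.01–0.1 Hz and upsample to 0.18 s. Cross-correlate voxels with the gray matter mean over ±5.8 s, retaining peaks above r = 0.3.

Most importantly, give every student ten cycles of a wide-field checkerboard reversing at 6 Hz, 6 s on and 24 s off. Map lags against the activated region's mean (familywise p < 0.001, clusters over 10 voxels). Center both maps there, correlate them and compare lag sizes.

Different patterns or much larger resting lags would make your two hypotheses worth pursuing. I would expect a correlation of roughly 0.6. If the sizes match as well, present response timing as a plausible main explanation and claim neither transit nor a wave.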